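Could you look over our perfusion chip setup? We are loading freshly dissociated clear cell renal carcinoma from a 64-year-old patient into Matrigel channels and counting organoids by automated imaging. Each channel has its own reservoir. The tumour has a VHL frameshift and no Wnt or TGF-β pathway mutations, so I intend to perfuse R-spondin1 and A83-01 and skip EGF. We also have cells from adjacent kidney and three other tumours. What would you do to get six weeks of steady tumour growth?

I would reverse those three choices. Put 50 ng/mL EGF in the reservoirs and exclude R-spondin1 and A83-01 from the day you load. VHL-deficient cells make EGFR ligands, yet usually cannot form organoids without supplied EGF. The other two supplements mainly benefit the normal epithelium in your suspension, so your plan could fill the chip with healthy kidney.

Since genotype is an unreliable guide, and perfusion may alter requirements, check on the device:

1. Load separate channels with equal cell numbers from each tumour and the adjacent kidney.
2. Give every sample fully supplemented medium and, in parallel, media missing one factor apiece.
3. Image on day 14, noting morphology and expressing counts relative to the same sample's fully supplemented channel.
4. Eliminate whatever the tumours do not miss, above all where normal growth suffers.
5. Confirm that the combined omissions support several passages in ordinary domes.

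The benefit in a mixed population is uncertain, so harvest spare channels early and at six weeks. Check that 3p loss persists and the frameshift's allele fraction has not dropped.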